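Infrared readings can suggest that a wheat leaf is wetter underneath than on top. Yet one leaf has only one water content. The index probably responds to tissue structure or composition as well.

Likewise, a species can seem to shun every habitat on a land cover map. Merged maps give low scores wherever their sources disagree, so poorly mapped sites look short of everything. Both scores have an unintended second ingredient.

**Exercise.**

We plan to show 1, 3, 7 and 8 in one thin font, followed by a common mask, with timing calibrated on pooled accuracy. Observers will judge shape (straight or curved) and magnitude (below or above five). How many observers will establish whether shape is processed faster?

**Solution.** Accuracy may also have a second ingredient, and larger samples only measure such a bias more precisely. Here it is item visibility. If the sparse 1 and 7 vanish most often, answering "straight" after seeing nothing pays off. Magnitude splits that pair and gains nothing, so shape would probably look faster than it is.

Identical settings therefore don't make the judgements comparable, and sample size must wait. Run a present/absent pilot with half the trials blank, and calculate detection d′ for each digit and observer. At intervals between floor and ceiling, adjust each digit's contrast until detection is similar, then retest. This should remove the clue, though the remedy is untested. Base the sample size on pilot judgements of the matched digits.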